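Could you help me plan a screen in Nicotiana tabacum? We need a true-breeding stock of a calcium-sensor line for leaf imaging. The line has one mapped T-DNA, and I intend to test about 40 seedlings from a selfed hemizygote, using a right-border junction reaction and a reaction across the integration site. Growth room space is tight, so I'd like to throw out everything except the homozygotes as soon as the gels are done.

Hold on to all carriers until you've checked the assay. Tobacco is an allotetraploid, so your site may have a close copy. In hexaploid camelina, homozygotes at one insertion site look hemizygous because the flanking primers amplify a same-sized related locus. The evidence comes from that species, but you should test for it in yours.

1. Score at least 12 carriers. If about one in three lacks the flanking band, keep those and clear the rest.

2. If almost none do, sequence both products from each two-band seedling and the flanking product from wild type. Do this plant by plant, as real hemizygotes read correctly even with misleading primers.

3. Check flanking reads against the junction's genomic stretch where the related copies differ. Matching supports a hemizygote. Consistent mismatching, with wild type matching, points to a homozygote.

4. If every carrier matches, treat the insertion as possibly abnormal and move to another event.

5. If bands are off target, make primers with a longer span and more 3' mismatches to the homeolog. Confirm that wild type and on-target siblings still amplify, then found your stock on the carriers that lose the band.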